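Equal colour in two ethanol extracts of stained bacterial films might be read as equal staining. Yet a treated film can keep more of its dye on the glass, so the extracts match while the true totals differ.

Equal cell densities in two retinas can deceive too. If dissection removes more of the thinly populated margin from a diseased retina, its average is lifted and cell loss is masked. Each reading leaves out an atypical portion.

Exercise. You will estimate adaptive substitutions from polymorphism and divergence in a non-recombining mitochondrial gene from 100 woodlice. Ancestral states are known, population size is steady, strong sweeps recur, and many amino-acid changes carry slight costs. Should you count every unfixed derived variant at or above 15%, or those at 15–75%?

Solution. The second option drops an extreme, which shifts any ratio that varies across the range. Variants above 75% are the dye on the glass and the missing margin. Sweeps fix slightly costly mutations linked to the winner, and these variants carry the trace. Excluding them underestimates non-adaptive fixation and tends to overestimate adaptation.

Prefer the first option, counting 15–99 copies, but confirm the regime, because unlike leftover dye these variants can introduce bias themselves. The non-synonymous/synonymous ratio below 15% should clearly exceed that at 15–75%, and the narrower window's estimate should be positive.

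Similar ratios with excess non-synonymous variants near fixation would instead indicate clonal interference and favour 15–75%. A strong high-frequency rise more than matched by synonymous variants would indicate background selection, where both options can underestimate. Give both estimates and their counts.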